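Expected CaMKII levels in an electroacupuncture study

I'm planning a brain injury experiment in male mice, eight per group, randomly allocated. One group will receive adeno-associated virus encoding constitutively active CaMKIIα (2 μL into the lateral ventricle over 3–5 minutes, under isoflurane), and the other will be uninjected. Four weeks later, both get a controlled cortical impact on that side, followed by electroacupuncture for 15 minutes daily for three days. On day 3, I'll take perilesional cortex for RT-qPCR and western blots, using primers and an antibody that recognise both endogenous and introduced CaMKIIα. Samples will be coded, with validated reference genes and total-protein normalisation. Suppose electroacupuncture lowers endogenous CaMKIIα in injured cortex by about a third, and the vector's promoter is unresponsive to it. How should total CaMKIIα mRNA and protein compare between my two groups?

Total CaMKIIα mRNA and protein should both be higher in the vector group, by an amount that depends on how well the virus transduces the sampled cortex.

Both groups receive electroacupuncture, so endogenous CaMKIIα falls by about a third in each. The vector group also carries transgene product, which is well established by four weeks, unresponsive to the treatment and detected by both assays.

Could the injection or capsid itself shift CaMKIIα, given that your controls are uninjected? That would require a lasting change across the sampled tissue. A small ventricular injection causes mostly local, transient inflammation, so any effect a month later should be minor beside the impact that both groups share.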